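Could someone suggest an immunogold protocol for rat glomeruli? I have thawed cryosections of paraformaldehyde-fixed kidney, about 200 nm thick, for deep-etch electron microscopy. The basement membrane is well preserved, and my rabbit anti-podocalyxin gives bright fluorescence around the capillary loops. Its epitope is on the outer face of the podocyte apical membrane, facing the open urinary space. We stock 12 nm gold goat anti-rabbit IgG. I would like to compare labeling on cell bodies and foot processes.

Best answer: Use your primary followed directly by the gold secondary you already have.

Kidney sections need more than that when the antigen lies inside dense matrix, such as the glomerular basement membrane. There, gold can label very sparsely despite bright fluorescence, probably because the bulky conjugate penetrates poorly. For such a target you would plan on a primary, an unconjugated bridging antibody, and gold against the bridge's species.

Your epitope faces the open urinary space, however, so the gold has no dense matrix to cross. A bridge would add an incubation, another possible source of background, and up to roughly 10–15 nm between epitope and particle.

Work at room temperature unless stated, and keep the sections wet.

1. Refix the mounted sections in 4% paraformaldehyde for 20 minutes.
2. Wash in PBS, and quench with 50 mM glycine in PBS.
3. Block in 2% BSA/PBS overnight at 4°C.
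4. Apply anti-podocalyxin in blocking buffer overnight at 4°C, starting at the dilution that worked for fluorescence. Leave one section in buffer alone as a no-primary control.
5. Wash in PBS three times for 20 minutes each.
6. Apply the gold anti-rabbit IgG, diluted about 1:15 in blocking buffer, for two hours.
7. Wash in PBS three times for 10 minutes each.
8. Fix in 2% glutaraldehyde, and continue with your normal rinsing, freezing, etching and replication.

Count particles per length of apical membrane, scoring cell bodies and foot processes separately, and do the same on the control. If labeling is weak at this exposed site, check the primary dilution and the condition of the conjugate first.

Should you later move to a protein within the basement membrane, reconsider the protocol, because success on a cell surface does not guarantee labeling inside matrix.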